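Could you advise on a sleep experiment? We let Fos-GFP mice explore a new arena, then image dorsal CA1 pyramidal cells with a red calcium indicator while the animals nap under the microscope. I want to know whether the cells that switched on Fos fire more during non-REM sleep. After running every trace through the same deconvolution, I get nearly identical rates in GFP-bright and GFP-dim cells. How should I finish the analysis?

In slices, Fos-induced CA1 pyramidal cells give smaller calcium transients per spike than non-induced cells, despite similar kinetics and intrinsic electrophysiology. Your shared deconvolution therefore probably undercounts the bright cells, and the tie suggests that they fire more, or in another pattern. The evidence is limited to one reporter line, so check yours. Patch and image both kinds of cell, trigger known spike counts, and calculate g, the bright-to-dim ratio of integrated ΔF/F per spike. If responses are roughly linear, divide your bright-to-dim ratio of integrated ΔF/F per second of sleep by g to estimate relative firing.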